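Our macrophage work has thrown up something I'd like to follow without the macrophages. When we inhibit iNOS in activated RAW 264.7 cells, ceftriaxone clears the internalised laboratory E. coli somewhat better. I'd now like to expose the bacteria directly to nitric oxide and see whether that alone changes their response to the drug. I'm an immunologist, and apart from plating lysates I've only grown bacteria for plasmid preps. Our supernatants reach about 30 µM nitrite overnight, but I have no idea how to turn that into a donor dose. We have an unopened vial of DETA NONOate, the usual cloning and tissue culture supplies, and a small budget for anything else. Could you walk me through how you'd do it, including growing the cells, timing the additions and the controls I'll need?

I'd titrate the donor against bacterial growth, because accumulated nitrite can't be converted into the NO concentration inside a phagosome.

- Grow the same strain overnight in both LB and M9 with 0.4% glucose and any required supplements (often thiamine). Dilute 1:200, shake at 37 °C to OD600 0.1 and run everything in both. LB can mask protection, apparently because cells keep their membranes energised despite NO.
- Make fresh 100 mM DETA NONOate in cold 10 mM NaOH. Buffer both media with 50 mM HEPES, pH 7.4, because release depends on pH.
- Follow OD with 0, 0.25, 0.5, 1 and 2.5 mM donor, and choose one dose that stalls growth in M9 without lowering counts in either medium.
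- Find the ceftriaxone MIC, the lowest concentration preventing overnight growth, using twofold dilutions and 500,000 cells per mL.
- Pretreat with donor for 60 minutes, then add ceftriaxone at ten times the MIC. Run vehicle, donor alone, drug alone and both, plus drug with nitrite and with spent donor (decomposed in acid, then neutralised). As a positive control, de-energise membranes with a nonlethal dose of CCCP (try 50 µM), with and without drug.
- Sample at 0, 1, 2 and 4 hours, wash in PBS and plate tenfold dilutions. Compare survival with each culture's own time zero, on three separate days. Check that drug alone kills well in both media.

DETA NONOate releases slowly (its half-life is about 20 hours at 37 °C), so if growth barely changes or only CCCP protects, buy spermine NONOate and pretreat for 15 minutes. Before accepting a negative result, check depolarisation with the dye DiSC3(5). If you see protection, compare it with chloramphenicol pretreatment to judge whether growth arrest alone could explain it.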